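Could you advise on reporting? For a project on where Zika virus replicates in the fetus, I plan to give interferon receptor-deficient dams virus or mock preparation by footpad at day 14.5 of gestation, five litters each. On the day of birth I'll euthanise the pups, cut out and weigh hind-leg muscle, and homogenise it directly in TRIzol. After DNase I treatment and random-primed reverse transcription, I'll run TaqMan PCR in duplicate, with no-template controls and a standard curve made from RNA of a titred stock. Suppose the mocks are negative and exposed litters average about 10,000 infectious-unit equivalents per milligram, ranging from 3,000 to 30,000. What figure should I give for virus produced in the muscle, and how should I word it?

Could blood-borne virus explain the signal? A milligram of muscle holds roughly 0.02–0.05 µl of blood, so the pups would need about 200–500 million equivalents per millilitre. That would be extraordinary viraemia, making local infection much more likely, although the homogenate cannot identify which cells are infected.

Your units express RNA content relative to the stock, so they describe the load at birth without counting infectious particles or cumulative output. I would write: “Neonatal hind-leg muscle contained Zika virus RNA averaging 10,000 infectious-unit equivalents per milligram (range 3,000–30,000; five litters), consistent with local replication. Viral RNA was undetectable in mock-exposed litters.”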